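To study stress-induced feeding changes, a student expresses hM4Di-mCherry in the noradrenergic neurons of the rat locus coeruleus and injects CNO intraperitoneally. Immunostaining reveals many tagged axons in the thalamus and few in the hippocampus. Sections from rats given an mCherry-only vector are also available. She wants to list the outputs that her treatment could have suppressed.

1. She should first map the axons in the mCherry-only rats. Why does this matter most?

Unfused mCherry fills axons, whereas the fusion is visible only where enough receptor collects. Systemic CNO reaches the cell bodies, so it can reduce output through axons that the fusion stain misses. A list based on that stain could be too short.

2. What makes the comparison fair?

The groups need comparable serotype, promoter, titer, volume, coordinates and expression time, as well as similar populations of labeled cell bodies. Matched sections must be stained and imaged alike. Evidence for the mismatch is limited and may not carry over between cell types, so she has to test it in her own material.

3. If unfused mCherry clearly labels hippocampal axons, what can she conclude?

The hippocampus belongs on her list of potentially affected outputs, along with the thalamus. The anatomy does not show that either was actually suppressed. To call the hippocampus inhibited or spared, she must measure noradrenaline release there with and without CNO.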